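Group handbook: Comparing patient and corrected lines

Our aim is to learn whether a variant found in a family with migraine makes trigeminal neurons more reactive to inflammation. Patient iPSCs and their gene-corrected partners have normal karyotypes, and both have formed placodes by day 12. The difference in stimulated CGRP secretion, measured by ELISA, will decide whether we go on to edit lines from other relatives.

Replate each line as a whole culture, with its placodes and surrounding flat cells together. Those cells probably provide a peptidergic fate signal. Purified placodes lose CGRP, so both genotypes could look equally unresponsive even if the variant matters.

1. Detach everything with Accutase at about day 15 and gently make a single-cell suspension, so that neither population is lost.
2. Resuspend in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mm-scale aggregates fully dispersed, 0.2 mM ascorbic acid and 2 µM forskolin. Put 200,000 total cells/cm² onto Matrigel, which together with forskolin reduces apoptosis.
3. Grow until day 55 or beyond without enriching for neurons, as enrichment could remove the signal.
4. Co-stain for CGRP and a neuronal marker, since a difference in fate could masquerade as altered reactivity.
5. Divide CGRP released during 24 hours of inflammatory soup by vehicle release. Hold forskolin constant because it also drives secretion.
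6. Establish a severalfold response in the corrected line before interpreting genotype. The method rests on limited experience with healthy lines.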